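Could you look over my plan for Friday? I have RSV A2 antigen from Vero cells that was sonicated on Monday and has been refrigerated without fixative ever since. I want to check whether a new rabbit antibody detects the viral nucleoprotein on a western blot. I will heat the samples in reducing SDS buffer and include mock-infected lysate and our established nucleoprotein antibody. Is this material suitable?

Yes, go ahead with it. Sonication and several days of refrigeration matter when an experiment needs prefusion F, which refolds irreversibly on unfixed virions. You are detecting nucleoprotein in deliberately denatured samples, so the shape of F has no bearing on your result. You need neither a fresh harvest nor fixation. Load equal amounts of viral and mock lysate, and probe duplicate blots with the two antibodies. Look for a band at the same position with both antibodies that is absent from the mock lanes.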